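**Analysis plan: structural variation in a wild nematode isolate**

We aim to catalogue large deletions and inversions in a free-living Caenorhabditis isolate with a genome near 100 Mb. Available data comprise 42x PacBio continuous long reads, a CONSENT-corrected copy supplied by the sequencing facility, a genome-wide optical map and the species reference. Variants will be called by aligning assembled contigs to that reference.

The customary economy is to feed one corrected read set to every assembler, but Canu can collapse when CONSENT replaces its own correction. Contiguity may fall by an order of magnitude or more, hiding inversions, while unassembled sequence could be mistaken for deletions. As this behaviour is only thinly documented, we will evaluate three complete pipelines on our actual reads.

1. Canu will run all stages from raw reads.
2. Miniasm will assemble raw reads, followed by polishing.
3. Miniasm will assemble corrected reads, which may help or harm contiguity.

Selection will rest on NGA50, misassemblies, base accuracy, and how closely total length and length in contigs above 50 kb match 100 Mb.

If the third pipeline is competitive, we will digest its contigs computationally and place them on the map. Reads will be labelled with the map fragments they span, numbered consecutively within chromosomes, and reassembled in Kermit with label propagation disabled. We expect a modest gain at best and will verify it against the unguided assembly before calling variants.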